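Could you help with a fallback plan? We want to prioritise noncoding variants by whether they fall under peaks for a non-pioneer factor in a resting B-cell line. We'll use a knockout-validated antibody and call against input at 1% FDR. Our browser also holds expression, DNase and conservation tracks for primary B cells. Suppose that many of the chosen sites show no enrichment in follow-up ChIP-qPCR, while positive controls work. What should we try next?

Most people would blame antibody specificity, but your knockout validation makes that a poor first suspect. I'd look at how candidates get onto the list, which is by one statistical comparison. An error rate calculated that way describes noise under a model of the background. It doesn't measure how often a hit can be confirmed, so it helps to ask what else must be true of a real one.

Your factor needs DNA that is already exposed, and the peak caller never checks for that. A quarter or more of peaks passing your cutoff can sit in closed chromatin, and those largely fail qPCR. Why they appear is unknown. They are mostly far from promoters, so you could be promoting variants as enhancer candidates where nothing binds.

The next thing to try is keeping only peaks that overlap DNase-sensitive regions. Your primary B-cell track can serve, although it doesn't come from the line itself. After routine artifact removal, take the strongest 250 bp of each peak, require direct overlap, and rank the variants again. Store the rejected peaks, because you will lose a few true sites.

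Then pick about a dozen retained peaks, a dozen rejected peaks and a dozen accessible regions without peaks, all at random, and assay them in two fresh ChIPs. Divide each input-normalized level by the mean of two negative regions, and count twofold as bound. Only the retained group should pass often. If it does so alone, take your variants from that group.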